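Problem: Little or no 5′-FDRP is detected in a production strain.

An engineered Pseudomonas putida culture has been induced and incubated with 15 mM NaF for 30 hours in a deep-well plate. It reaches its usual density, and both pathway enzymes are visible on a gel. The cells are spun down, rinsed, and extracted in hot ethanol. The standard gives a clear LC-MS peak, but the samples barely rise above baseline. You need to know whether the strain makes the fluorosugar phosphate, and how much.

Run the culture supernatant before you change the strain. Use submicromolar standards made up in spent medium from a nonproducer, and repeat the incubation if the liquid was thrown away.

After a day or more in fluoride, this product tends to lie mainly outside the cells, despite its phosphate group. Reaching the usual density does not show that membranes are sound, because turbidity also counts leaky cells. A working pathway can thus leave an almost empty pellet.

To get the full amount, assay the rinse and pellet as well. Spike a spare pellet before extraction to reveal handling losses, and check recovery in the liquids. Work out concentration × volume ÷ recovery for each fraction from the same well, add the results, and divide by dry cell weight.

To check the membranes, stain producing and nonproducing cells with propidium iodide after a day in NaF, matched NaCl, or plain medium, and normalize to density. A rise confined to NaF points to fluoride. Leakage has not been separated from export, so report the location without claiming a mechanism.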